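An enzymologist would naturally assume that a published loop deletion removes just the loop. In a DNA polymerase, it can also take a boundary residue that holds the DNA in place. Activity collapses and the loop looks essential, yet putting that residue back revives the enzyme.

Likewise, trimming the final residue from a motif that binds 14-3-3 proteins can seem to abolish binding in cells. The trimmed motif binds only moderately worse when supplied already phosphorylated, but cells also phosphorylate it less well. In each case, an unnoticed second defect is charged to the first.

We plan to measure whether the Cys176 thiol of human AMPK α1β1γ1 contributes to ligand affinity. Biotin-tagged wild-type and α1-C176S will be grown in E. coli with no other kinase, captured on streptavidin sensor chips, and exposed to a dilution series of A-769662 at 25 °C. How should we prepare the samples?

Whenever one edit is meant to isolate one contribution, other processes sharing that part can fail and enlarge the apparent effect. As with the trimmed motif, the extra failure here concerns a phosphate, though it lies on another subunit. Wild-type autophosphorylates β1-Ser108 to about 60% in bacteria, while C176S shows none and remains a working enzyme. The evidence is limited and the mechanism untested. Because this phosphate steadies the drug pocket, the untreated mutant should bind worse, and the thiol would get the credit.

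1. Blot both untreated proteins for total α1, total β1, pThr172 and pSer108. Expect pSer108 only in wild-type, and pThr172 in neither.
2. Check the mutant with A-769662 plus AMP, which should activate it synergistically.
3. Dephosphorylate both in parallel. The mutant starts without pSer108, but should receive identical handling.
4. Confirm that pSer108 is gone, remove the phosphatase, and then measure binding.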